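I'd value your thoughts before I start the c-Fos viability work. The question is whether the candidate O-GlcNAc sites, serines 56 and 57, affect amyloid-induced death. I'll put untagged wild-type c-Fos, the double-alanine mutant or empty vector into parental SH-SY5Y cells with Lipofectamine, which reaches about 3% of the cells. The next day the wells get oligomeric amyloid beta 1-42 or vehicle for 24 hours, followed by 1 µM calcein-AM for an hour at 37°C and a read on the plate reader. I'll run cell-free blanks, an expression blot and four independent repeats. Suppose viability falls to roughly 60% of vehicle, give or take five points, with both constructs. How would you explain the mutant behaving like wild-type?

My first thought is that parental SH-SY5Y cells still make their own c-Fos, with both serines available for modification, and that could blur a difference between constructs. But it is the same in every well, and it could only mask the mutant in cells that actually received the plasmid. That is about 3% of them, which is the much larger difficulty.

The plate reader sums calcein fluorescence across the well, so about 97% of your signal comes from untransfected cells. Suppose those survive at 60%. If the mutant protected every cell it entered, the well would read about 58 + 3, or 61%. If it made amyloid kill every one, you would get about 58%. The whole range of possible effects spans roughly three points, inside your five-point scatter, and four repeats won't resolve it. A convincing expression blot wouldn't help, because a few strongly expressing cells can give a good band. I would expect empty vector to land near 60% too.

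To test the serines, you need either to score death only in transfected cells, using a co-expressed fluorescent marker and a spectrally distinct death stain, or to reach most cells with lentivirus or selection. Removing endogenous c-Fos would then be a worthwhile refinement.

The mutant would look like wild-type because both readings measure amyloid toxicity in essentially untransfected cultures. That match would tell you nothing about whether serines 56 and 57 matter.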